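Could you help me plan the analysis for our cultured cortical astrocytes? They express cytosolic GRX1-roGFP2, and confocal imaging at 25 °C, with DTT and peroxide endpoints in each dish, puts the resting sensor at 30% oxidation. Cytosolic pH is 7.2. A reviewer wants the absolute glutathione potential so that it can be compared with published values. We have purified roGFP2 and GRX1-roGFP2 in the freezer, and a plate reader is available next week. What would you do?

Convert your data with the midpoint of GRX1-roGFP2 itself, using −290 mV until you have measured it. The customary −280 mV describes free roGFP2. Catalysis cannot move an equilibrium, but an attached domain can change the sensor's disulfide stability, so borrowing that value would leave you about 10 mV too oxidizing.

1. Since the shift is not widely confirmed, titrate both frozen stocks together. Equilibrate them for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0, taking DTT's standard potential as −323 mV.
2. Convert ratios to the oxidized fraction, OxD, with endpoints and a 488 nm intensity correction measured on the plate reader.
3. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] for each protein. Expect the fusion's curve at more negative potentials, and accept a reproducible gap as real.
4. Apply the fusion's midpoint to your cells and subtract 59.16 × (pH − 7). Provisionally, −290 − 10.9 − 11.8 gives about −313 mV.

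Give the reviewer your midpoint and pH, and check which constructs and midpoints underlie the published values before comparing them.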